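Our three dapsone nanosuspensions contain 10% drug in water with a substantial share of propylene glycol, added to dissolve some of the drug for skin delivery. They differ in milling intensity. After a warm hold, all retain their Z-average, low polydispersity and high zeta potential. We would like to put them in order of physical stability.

The propylene glycol matters, because dissolved drug can travel between crystals. Since the logarithm of the solubility enhancement scales as 1/radius, that traffic runs from fine particles to coarse ones, and warmth hastens it. Surface charge does not block this route. Its product can be occasional needles that sink out of the sampled liquid, leaving Z-average and polydispersity undisturbed. Hence the hardest-milled suspension may fail unnoticed. Shake up fresh and warmed samples, view them undiluted by microscopy at 200× and 500×, and rank only those lacking needles above 2 µm.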